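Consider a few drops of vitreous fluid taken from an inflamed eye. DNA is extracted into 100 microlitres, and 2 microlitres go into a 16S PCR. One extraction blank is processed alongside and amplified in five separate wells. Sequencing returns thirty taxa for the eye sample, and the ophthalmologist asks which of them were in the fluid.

Measure every taxon against C, the eye sample's own level of a contaminant dominating all five blank wells.

Here is why. Ten contaminant copies per eluate average 0.2 per PCR, so a well escapes with probability exp(−0.2), about 80%. Absence from blanks thus cannot establish authenticity. A plentiful contaminant, however, reaches every well, and stray single copies rarely outnumber it after amplification.

Hence accept taxa above C. Reject those below roughly 0.2 × C, an empirical cutoff. Between these, taxa missing from all blanks are likely. Without a consistent C, low-load samples require replicate PCRs, retaining reproducible taxa unexplained by controls.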